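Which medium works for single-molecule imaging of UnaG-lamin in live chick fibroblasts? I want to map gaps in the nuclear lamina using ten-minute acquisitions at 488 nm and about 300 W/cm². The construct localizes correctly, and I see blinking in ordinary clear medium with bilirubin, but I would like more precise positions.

UnaG keeps blinking when oxygen is scavenged, even though photo-oxidation switches it off. Events last roughly fivefold longer and yield more photons than in your aerated medium, improving precision. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin to phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES, pH 8. Unprotected cells freeze under prolonged light this strong, whereas this buffer can allow hours of survival after 15 minutes. Chick cells need their own validation, so follow intracellular movement and viability for several hours.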